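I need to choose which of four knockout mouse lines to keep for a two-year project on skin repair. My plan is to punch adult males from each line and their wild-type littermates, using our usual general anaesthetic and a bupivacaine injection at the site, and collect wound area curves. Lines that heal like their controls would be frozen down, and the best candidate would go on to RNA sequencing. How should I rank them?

Most people would rank the lines by closure day or by the overall gap from controls, then drop those near zero. With your protocol, that could discard a line with a real defect. Bupivacaine at the wound slows early closure and can hide a genotype gap of about a fifth of the starting area. That applies to transglutaminase 2 knockouts in adult male 129 mice, and you should allow for it in your lines. Since a drug can affect genotypes unequally, using it throughout need not preserve even the rank order.

Generate the ranking data this way:

1. Inject sterile 0.9% saline where you would have put bupivacaine, and operate under general anaesthesia. This is the essential change, because extra imaging does not recover a masked difference.
2. Work out one pain relief and monitoring scheme with your veterinarian for all animals. Document it, as the replacement could have effects of its own.
3. Wound each line together with its age-matched littermates. Background can determine whether a phenotype appears, so do not share controls across strains.
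4. Include extra wild types randomly assigned to bupivacaine or saline and measured on days 0–5. Experience with the drug is mixed across laboratories, and this shows how it behaves in yours. The result to watch for is an early lag with the drug, which would also put any older negative screens under that protocol in question. Keep the ranking on saline even if there is no lag.
5. Image daily at a set distance. With genotypes hidden, express each area as a proportion of its day 0 size.
6. Compute each animal's area under the curve for days 0–5 and, separately, through closure. For each line, estimate the knockout's difference from its littermates with a confidence interval.

Freeze down only lines whose intervals exclude a worthwhile effect in both windows. Send the line with the largest well-supported difference without bupivacaine for sequencing, collecting tissue under the same regimen on the days when its curves are furthest apart.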